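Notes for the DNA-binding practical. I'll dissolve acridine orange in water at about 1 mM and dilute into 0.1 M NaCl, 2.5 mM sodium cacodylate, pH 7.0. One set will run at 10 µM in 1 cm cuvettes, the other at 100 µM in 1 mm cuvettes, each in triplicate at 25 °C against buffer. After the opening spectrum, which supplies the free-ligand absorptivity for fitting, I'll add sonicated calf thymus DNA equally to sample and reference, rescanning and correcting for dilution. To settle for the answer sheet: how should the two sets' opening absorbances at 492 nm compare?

Let's start with Beer's law. Concentration times path length is the same in both sets, so we would get equal absorbances provided the dye were in the same state in each.

Now we follow an acridine orange molecule. It is a flat aromatic cation, and in the 1 mM stock it spends much of its time stacked against its neighbours. On dilution those stacks re-equilibrate almost instantly, so the stock's history doesn't matter. The final concentration does, and 0.1 M salt encourages stacking by screening the charges.

How much stacking remains? With a rough dimerisation constant of 10,000 per molar, we get about 85% monomer at 10 µM but only 50% at 100 µM. We would need a constant well over tenfold smaller to ignore this. The monomer peaks near 492 nm, whereas the dimer peaks near 465 nm and absorbs much less per dye molecule at 492 nm.

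This also affects our fit. The opening spectrum gives the absorptivity of a mixture whose composition shifts as DNA removes free dye, so the reference value changes during the titration.

For the answer sheet, the 100 µM set should read distinctly lower at 492 nm, by roughly a quarter to a third, perhaps 0.35 to 0.4 against 0.5, with a stronger band near 465 nm. We should obtain the monomer absorptivity from a dilution series extrapolated to zero concentration, then either titrate at a few micromolar or include dimerisation in the fit.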